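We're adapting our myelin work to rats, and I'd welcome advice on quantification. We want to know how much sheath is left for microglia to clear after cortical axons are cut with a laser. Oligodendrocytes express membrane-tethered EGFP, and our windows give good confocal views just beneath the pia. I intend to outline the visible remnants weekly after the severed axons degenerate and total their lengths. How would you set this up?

I would use two-photon imaging at 920 nm, beginning before the cut. Remnants can stay joined by dim membrane that confocal misses, so your totals would probably overstate clearance. Tune detection on sheaths already without axons, then measure through the faint connections. Discount only shortened ends and signal-free stretches over about 1.5 µm, and report 100 × current length / precut length.

The evidence is qualitative, so check it in your rats. Compare both modes in one session, looking for a confocal shortfall in degenerating sheaths but not healthy ones.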